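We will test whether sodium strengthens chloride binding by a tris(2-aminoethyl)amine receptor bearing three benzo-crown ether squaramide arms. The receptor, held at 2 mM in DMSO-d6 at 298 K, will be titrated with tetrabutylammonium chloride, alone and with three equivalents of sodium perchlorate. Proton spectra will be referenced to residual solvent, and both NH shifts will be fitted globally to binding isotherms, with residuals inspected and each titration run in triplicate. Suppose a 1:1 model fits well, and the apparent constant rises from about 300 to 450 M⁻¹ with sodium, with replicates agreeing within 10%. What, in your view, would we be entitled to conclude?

My first thought is that squaramides hydrogen-bond to one another, so sodium might break up aggregates and merely make more receptor available. To explain a 1.5-fold change, a substantial share of the receptor would have to be associated at 2 mM, requiring a dimerisation constant of roughly 100 M⁻¹ or more. That seems unlikely in DMSO, which is a strong hydrogen-bond acceptor in enormous excess. Holding the receptor concentration constant also removes shifts caused by dilution, and the good fit to both NH signals gives some further reassurance. A dilution series would check this cheaply, but I do not expect it to change the answer.

I also wonder whether 6 mM sodium perchlorate could act simply as added salt. Perchlorate binds very weakly, and modest ionic strength should have little effect on an anion binding to a neutral host. Any perchlorate competition or pairing of sodium with free chloride would lower the apparent constant, so neither plausibly creates the increase.

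Then I consider what the constant describes. DMSO competes strongly for sodium, so three equivalents will not fill all three crowns. The fit averages over receptors carrying different numbers of sodium ions, which is acceptable provided the constant is called apparent. The rise of 50% is also comfortably larger than the 10% replicate spread.

I would conclude that sodium modestly strengthens chloride binding under these conditions, by about 1.5-fold, or roughly 1 kJ/mol at 298 K. That is consistent with cooperative ion-pair binding through the crowns. I would quote it for 2 mM receptor and three equivalents of sodium perchlorate in DMSO-d6, without treating it as the affinity of the fully sodium-loaded receptor. A crown-free analogue would firm up the mechanism, but the enhancement itself stands.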